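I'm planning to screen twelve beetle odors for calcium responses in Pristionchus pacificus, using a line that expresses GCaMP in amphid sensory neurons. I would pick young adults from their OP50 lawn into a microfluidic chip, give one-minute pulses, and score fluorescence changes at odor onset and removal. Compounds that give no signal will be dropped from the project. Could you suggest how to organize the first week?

Compare fed and starved animals before you drop any compound. Wild-type C. elegans adults taken straight from food show no evident AWC calcium rise when a one-minute odor pulse ends, whereas adults first held without food respond. Not every lab finds this, and Pristionchus may behave differently. But if nutritional state sets the neuron's responsiveness, and does so in your species too, your plan could discard real hits.

Start with a known Pristionchus attractant. In one session, image about ten adults directly from the lawn and ten after a fixed time on a food-free plate, scoring both onset and removal. Repeat with a few other intervals, since your first choice may be too short. Count the minutes in the chip as time off food.

If starved animals respond better, adopt an interval that gives reliable signals, and stagger transfers so that every compound is tested at that interval. One attractant may not represent all twelve odors, so retest apparent negatives in the other feeding state. Give the first week to this pilot, and start the screen in the second.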